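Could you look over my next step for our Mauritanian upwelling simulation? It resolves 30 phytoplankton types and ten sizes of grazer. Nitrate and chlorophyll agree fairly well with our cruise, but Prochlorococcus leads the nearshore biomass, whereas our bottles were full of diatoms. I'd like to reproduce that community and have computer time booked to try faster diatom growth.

Spend that time on grazing first. When every grazer stops eating at the same food level, tiny nutrient specialists can beat even fast-growing diatoms. Give each its own cutoff, 0.012·V^0.27 mmol C/m³ for body volume V in µm³. Subtract this from its total preference-weighted prey and calculate ingestion from the positive remainder. Small grazers will keep eating Prochlorococcus at concentrations where large grazers leave diatoms alone. Evidence for the rule is still narrow, so compare it with your present run against the bottle counts, leaving growth rates untouched.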